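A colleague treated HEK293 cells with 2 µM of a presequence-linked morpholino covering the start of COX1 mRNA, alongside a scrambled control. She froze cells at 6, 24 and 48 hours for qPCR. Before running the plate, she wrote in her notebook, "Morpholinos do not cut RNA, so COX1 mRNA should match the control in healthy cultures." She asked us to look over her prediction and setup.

Her prediction should change. In cultured human cells, this morpholino can cause a rapid, strong loss of COX1 mRNA while other mitochondrial transcripts hold for about 48 hours. Her reasoning fits isolated mitochondria, but here it could make her reject good cultures as unhealthy.

She should calculate 2^(−ΔΔCt), where ΔCt is COX1 Ct minus reference Ct, and ΔΔCt is treated ΔCt minus control ΔCt. A selective loss will appear against both a nuclear reference and several untargeted mitochondrial transcripts, with mitochondrial DNA copy number unchanged.

Her next run needs a morpholino that binds about 200 nucleotides in. It should spare both translation and mRNA, separating binding from blocking as a scrambled control cannot. Labeling new mitochondrial proteins under emetine will show which morpholino actually silences.

Impaired translation may explain the loss, but labs disagree, for unknown reasons, on whether ribosome inhibitors decrease this mRNA, increase it or do neither. The depletion evidence also rests on one cell line, so she should establish the response herself, separately for each transcript she targets.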